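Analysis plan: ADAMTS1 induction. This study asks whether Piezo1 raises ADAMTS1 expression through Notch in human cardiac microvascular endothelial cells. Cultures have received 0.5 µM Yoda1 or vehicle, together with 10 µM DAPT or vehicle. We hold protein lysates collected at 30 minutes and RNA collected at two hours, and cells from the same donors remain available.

A partial reduction with DAPT will not count as sufficient evidence. The drug can weaken Yoda1-evoked calcium entry in these cells by around 30%, which might lower ADAMTS1 independently of Notch. That estimate is provisional, so we will measure entry ourselves.

Sister wells will be loaded with 2 µM fura-2-AM for an hour and washed for 30 minutes. After a 60-second baseline, they will be dosed exactly as the RNA wells were. We will integrate the baseline-subtracted 340/380 ratio over a fixed window covering the sustained response, subtract matching Yoda1-free controls, and report 1 − (inhibitor area / vehicle area).

We will repeat all measurements with the ADAM10 inhibitor GI254023X at 5 µM, expecting it to block Notch1 cleavage while sparing calcium. Blots and transcripts will be normalised to the shared vehicle control.

We will infer pathway dependence if induction falls while calcium is preserved, and name Notch1 only if its knockdown meets the same test. If both drugs block cleavage but only DAPT lowers ADAMTS1, we will suspect reduced entry.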